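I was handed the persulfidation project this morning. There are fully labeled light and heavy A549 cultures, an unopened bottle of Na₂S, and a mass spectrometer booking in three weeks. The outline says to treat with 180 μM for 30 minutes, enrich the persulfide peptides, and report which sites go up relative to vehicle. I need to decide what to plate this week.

I am assuming that something will go up. Yet so short a sulfide exposure can move almost nothing, while polysulfide or hours of GYY4137 moves most sites. I cannot assume failure either, since other groups see total persulfidation rise in different cells given sulfide salts for 1 to 24 hours. Why they differ is untested.

I will therefore plate a pilot with vehicle, Na₂S, and Na₂S₄ at matching dose and time. If sulfide works, I will proceed. If only polysulfide works, I will vary sulfide dose and duration. If both are flat, I will troubleshoot my workflow.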